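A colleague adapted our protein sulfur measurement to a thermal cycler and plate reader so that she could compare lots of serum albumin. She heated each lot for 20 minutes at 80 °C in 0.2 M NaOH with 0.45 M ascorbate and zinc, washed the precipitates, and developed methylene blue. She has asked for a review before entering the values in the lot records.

These values would understate the alkali-labile sulfur in every lot. Ascorbate sharply lowers sulfide yield from albumin in NaOH at 80 °C, whatever instrument supplies the heat, and alkali needs no reductant to release sulfide. She should repeat the run without ascorbate, heating the protein with only 0.2 M trisodium phosphate, 0.12 M SDS and about 40 mM zinc acetate. The phosphate gives steadier yields than NaOH. Twenty minutes is also probably too brief, so she should start at 60 minutes and find the plateau with a time course.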